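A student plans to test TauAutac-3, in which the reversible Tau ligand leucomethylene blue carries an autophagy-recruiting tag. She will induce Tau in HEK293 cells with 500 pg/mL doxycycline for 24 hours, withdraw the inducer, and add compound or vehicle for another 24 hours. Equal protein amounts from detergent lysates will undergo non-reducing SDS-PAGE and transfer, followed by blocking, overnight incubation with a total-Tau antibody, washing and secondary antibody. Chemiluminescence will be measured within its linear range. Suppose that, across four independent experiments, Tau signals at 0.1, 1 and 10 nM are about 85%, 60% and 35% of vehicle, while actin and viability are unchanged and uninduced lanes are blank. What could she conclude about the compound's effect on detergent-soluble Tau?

I first wonder whether bound compound could hide the antibody's epitope and mimic Tau loss. It would have to remain on most Tau molecules through SDS denaturation, electrophoresis, transfer and overnight incubation. A reversible ligand supplied at 10 nM or less will not do that.

Next I consider the non-reducing gel. Methylene blue can promote cysteine oxidation, which might shift Tau out of the monomer band into disulfide-linked species. But that would have to affect about two thirds of the Tau, at nanomolar doses, against millimolar cellular glutathione. I think that unlikely, and such species should appear higher in the same lanes.

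Tau will also decline after doxycycline withdrawal, but the vehicle cells share that decline. The blank uninduced lanes support the signal's identity, while steady actin and viability argue against general cell loss.

I would conclude that TauAutac-3 lowers detergent-soluble Tau in a concentration-dependent way, by about 15%, 40% and 65%, reaching half the vehicle level between 1 and 10 nM, at roughly 2 to 3 nM. That is consistent with the intended degradation, although assigning it to autophagy would require showing lysosome or autophagy dependence and checking the insoluble fraction.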